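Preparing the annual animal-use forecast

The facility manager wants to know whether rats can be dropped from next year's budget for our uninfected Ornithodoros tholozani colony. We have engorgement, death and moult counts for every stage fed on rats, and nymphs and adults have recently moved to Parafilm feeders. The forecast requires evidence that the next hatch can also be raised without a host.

1. Feed the new larvae by leaving them overnight directly in blood. They seldom manage a meal through Parafilm, probably because they are so small, and testing only that route would wrongly suggest that rats are indispensable.
2. Use five larvae, 14–32 days old, per 100 µL of heparinized bovine blood, with the tube in a 35°C water bath. Larvae can survive and engorge under these conditions, whereas younger animals, bigger groups and briefer exposures are unproven.
3. Limit the first run to a few tubes and write down the hours, since no best duration has been determined.
4. Take off the blood, rinse three times with phosphate-buffered saline and dry on tissue, so that residue does not cake on the larvae.
5. Keep engorged larvae in individual ventilated tubes, in darkness at 25°C and 80% relative humidity, so each moult can be tracked. Give unfed ones another chance after a week.
6. Cut the rat order only after nymphs emerge, because engorgement alone does not demonstrate development. Confirming a whole life cycle may take a year or more.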